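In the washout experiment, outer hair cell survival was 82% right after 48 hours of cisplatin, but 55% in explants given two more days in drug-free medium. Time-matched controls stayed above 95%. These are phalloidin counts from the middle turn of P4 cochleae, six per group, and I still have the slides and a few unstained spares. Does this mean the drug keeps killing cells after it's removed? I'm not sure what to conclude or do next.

Your data support continued hair cell loss after washout, and the healthy controls make culture age an unlikely explanation. They don't show that the drug is still acting. Most likely, cells injured during exposure take days to die. Platinum also stays bound inside cells after a medium change and may cause further damage, and counts cannot separate those possibilities.

I would proceed in this order:

1. Recount your existing slides blind, at matched positions. Distinguish normal-looking bundles, damaged bundles over a cuticular plate, and supporting cell scars. Phalloidin can overestimate survival because cisplatin can decapitate hair cells, leaving a bundle and cuticular plate with no body beneath, or underestimate it when living cells lose their bundles. Your 82% may therefore be a little high, although later clearance of such remnants is unlikely to explain a drop this large. More scars after washout would support real loss.

2. Stain the spares for myosin VIIa with DAPI and phalloidin, ideally covering both time points and a control. Follow each bundle down through individual confocal planes, and count it as an intact survivor only if it has its own body. Fewer cell bodies with intact nuclei confirms death, whereas preserved bodies without bundles means you were partly measuring bundle loss. If you have a free channel, add cleaved caspase-3. Positive hair cells after washout would show ongoing apoptosis, although a negative result could simply miss that brief stage.

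3. Compare the groups with an estimate and confidence interval for the 27 percentage point drop, using animals as the replicates. If both ears came from the same pups, account for that pairing.

4. Repeat with the same staining, fixing at washout and one, two and four days later, each with controls, to find where loss levels off. Rinse three times and change the medium again after a few hours to limit carryover, especially from gels or inserts. A continuous exposure group would show whether washout helps at all.

If the cell body counts agree, you can write that outer hair cell loss progressed during the two days after cisplatin removal. Until then, report your figures as bundles remaining. For future protection experiments, include the later endpoint, because at 48 hours a treatment that merely delays death could look like one that prevents it.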